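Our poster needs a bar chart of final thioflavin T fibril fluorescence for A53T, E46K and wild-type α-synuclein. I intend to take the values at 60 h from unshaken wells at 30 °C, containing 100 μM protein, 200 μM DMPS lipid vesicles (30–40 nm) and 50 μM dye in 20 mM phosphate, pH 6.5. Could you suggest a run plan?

E46K passes through false plateaus in this assay. Wild type and A53T settle within a day, whereas E46K goes from below wild type at 100 h to roughly 50 or more times its signal at 400 h. Read a sealed plate for 400 h, with the G51D variant as a late-rising control, first trying a gain that keeps wild type under 1% of range. Confirm that the bright wells contain fibrils. Bar height proves neither yield nor completion, so plot the last readings and label the axis "Fluorescence at 400 h".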